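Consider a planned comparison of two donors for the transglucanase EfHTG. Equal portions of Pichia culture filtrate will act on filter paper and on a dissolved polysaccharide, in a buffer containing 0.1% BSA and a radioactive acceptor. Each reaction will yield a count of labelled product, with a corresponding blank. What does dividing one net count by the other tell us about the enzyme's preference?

Start with what each count contains. For equal incubation times and acceptor doses, and with product proportional to the amount of enzyme E, write the net counts as

C(b) = E × c × f(b)

S(b) = E × s × g(b).

Here b is the BSA concentration, and c and s are the yields per unit of enzyme on cellulose and soluble donor at a reference level of 3% (w/v). The factors f and g describe how each yield changes with BSA, and both equal 1 at the reference level. Dividing gives

R(b) = C(b)/S(b) = (c/s) × f(b)/g(b).

The enzyme amount cancels. It is tempting to think that BSA cancels too, since both reactions contain the same concentration, but that requires f and g to be equal. For EfHTG, g(0.1%) is near 1 and f(0.1%) is well below 1. The routine ratio is therefore depressed, and can be misread as a preference for soluble donor. Enzyme sticking to fibres is one possible explanation, but the algebra needs no particular cause.

The equations show what to measure.

1. Assay one batch on both donors at 0.1% and 3% BSA, in triplicate. Fix the cellulose form, since changing it changes c.

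2. Subtract heat-inactivated blanks to obtain the four net counts.

3. Calculate F = C(3%)/C(0.1%) and G = S(3%)/S(0.1%). The ratio changes by the factor F/G.

4. If F exceeds 1 beyond replicate scatter and G is near 1, titrate BSA and try the lowest concentration at which C is nearly maximal.

5. If both exceed 1, titrate on both donors and follow R to see whether it shifts.

6. If F does not exceed 1, retain 0.1% and investigate the accessibility of the cellulose.

Because R is a function of b, measure both donors at the selected concentration and report R and b together. When the comparison cannot be made, set b to 3% for both.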